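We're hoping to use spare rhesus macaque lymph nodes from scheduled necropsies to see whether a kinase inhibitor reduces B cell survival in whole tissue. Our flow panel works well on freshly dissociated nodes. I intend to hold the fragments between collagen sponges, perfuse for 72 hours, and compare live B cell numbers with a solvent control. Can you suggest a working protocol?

Make one change before anything else: swap the sponges for agarose. Sponge-mounted nodes shed lymphocytes into the circulating medium and lose viability, so even your control would be losing the cells you want to count.

1. Analyze some of each node immediately.
2. For each chamber, cover four 3 mm pieces with 300 µL of 0.5% agarose at 40 °C and allow it to gel.
3. Seat it between the adaptors with 10 mL of medium. Push and pull 3 mL at 1 mL/min, resting five seconds between strokes.
4. Add inhibitor or solvent to the medium. The gel can also stay for any later cell therapy work, because small numbers of CAR T cells reach embedded tissue and deplete B cells in about two days.
5. At 72 hours, section two pieces and dissociate two for your panel with Annexin V/DAPI.

This approach rests on a little human work, so try both mounts on your first macaque node. Compare viability relative to fresh tissue, and tissue cells divided by tissue plus medium cells.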